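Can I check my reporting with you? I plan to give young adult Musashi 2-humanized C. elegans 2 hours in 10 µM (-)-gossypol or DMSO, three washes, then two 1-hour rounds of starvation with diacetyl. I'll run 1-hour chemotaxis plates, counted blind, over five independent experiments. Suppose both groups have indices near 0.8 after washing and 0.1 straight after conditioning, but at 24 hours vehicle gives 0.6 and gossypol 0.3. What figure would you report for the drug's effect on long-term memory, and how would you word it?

A chemotaxis index records where worms end up, so it reflects smell and movement as well as memory. A low value at 24 hours could mean that worms remember the pairing with starvation, or that gossypol has left them too sluggish to reach diacetyl.

Immediate toxicity is answered by the matching indices of 0.8 after washing, and the matching fall to 0.1 indicates comparable learning. Delayed toxicity is not strictly excluded by either. To explain the whole result, however, a brief, washed-out exposure that caused no initial deficit would have to halve chemotactic performance a day later, on plates allowing a full hour to reach the odour. Impairment that large would probably be visible as sluggish worms or animals stranded at the origin. It is the less likely reading, and unconditioned treated worms at 24 hours would test it directly, scoring roughly 0.4 if it were true. With neither toxicity nor a memory effect, both conditioned groups would return to about 0.6.

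Both groups acquired a shift of 0.7 index units. Taking 0.8 as the baseline, vehicle worms retain 0.2 of that shift, or about 29%, while treated worms retain 0.5, or about 71%. The difference is about 43 percentage points. This is also 2.5 times the retention, although that ratio is sensitive to its small denominator.

The main figure to report is the 0.3-unit difference at 24 hours, with a confidence interval from the five experiments. Suitable wording would be: “In Musashi 2-humanized worms, (-)-gossypol improved 24-hour retention of aversive olfactory memory (chemotaxis index 0.3 versus 0.6 with vehicle, corresponding to about 71% versus 29% of the learned change retained), without detectably altering initial chemotaxis or learning.”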